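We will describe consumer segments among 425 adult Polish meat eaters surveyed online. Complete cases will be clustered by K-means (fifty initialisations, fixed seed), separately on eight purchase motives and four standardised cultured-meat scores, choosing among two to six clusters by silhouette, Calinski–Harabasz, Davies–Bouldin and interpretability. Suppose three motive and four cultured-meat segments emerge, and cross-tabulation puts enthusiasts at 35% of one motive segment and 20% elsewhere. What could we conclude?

K-means partitions even a smooth continuum, and fifty initialisations protect against poor local solutions without showing that other respondents would give the same boundaries. However, 425 people on four or eight variables give roughly 100 to 140 per segment if the groups are balanced and few cases are lost. Centres should then be reasonably well estimated, with resampling mainly moving borderline respondents. Because the two clusterings use separate variables, such reassignment is more likely to blur an association than to create one. Reclustering subsamples would document stability, but it would take wholesale rearrangement to undermine a descriptive summary.

The size of the contrast also matters. With roughly 140 people in one motive segment and 285 elsewhere, the 15-point gap has an approximate 95% interval of 6 to 24 points. That is unlikely to be sampling noise alone, although the full three-by-four table is the appropriate test.

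The reasonable conclusion is that purchase motives and cultured-meat orientation are modestly associated in this sample. Enthusiasts are about 1.75 times as common in one motive segment, yet 65% of its members are not enthusiasts, so the two segmentations carry related but largely different information. They are useful descriptive profiles, without establishing natural consumer types, causation or national prevalence.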